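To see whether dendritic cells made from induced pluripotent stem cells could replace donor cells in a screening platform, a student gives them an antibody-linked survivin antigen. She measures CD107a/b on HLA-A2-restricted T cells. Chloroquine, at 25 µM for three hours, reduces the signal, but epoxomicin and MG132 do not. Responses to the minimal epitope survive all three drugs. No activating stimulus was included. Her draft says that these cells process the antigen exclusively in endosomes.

**Why does her control fail to establish a processing block?**

A large epitope dose probably drives T cells maximally even when MHC-I is depleted, while the trickle from processing cannot. This chloroquine exposure can decrease HLA-A2 on monocyte-derived cells without altering the control. That effect is only lightly documented, and how much inhibition it explains is unknown.

**Which measurement does she need most?**

She needs HLA-A2 staining after each drug, with concentration, time and activation matched to her assay. For each batch, she divides treated by vehicle fluorescence after removing background. She should also retest with epitope diluted to match the antigen's response. If both are preserved, the confound is unlikely. If HLA-A2 falls, she can claim only drug sensitivity.

**Has she excluded a role for the proteasome?**

No, because TLR4 stimulation can make the same antigen require it. She should repeat the inhibitors with and without 100 ng/ml LPS, added together with antigen, and judge each state independently. If both proteasome inhibitors reduce presentation while sparing HLA-A2 and viability, she should confirm cytosolic processing through TAP blockade.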